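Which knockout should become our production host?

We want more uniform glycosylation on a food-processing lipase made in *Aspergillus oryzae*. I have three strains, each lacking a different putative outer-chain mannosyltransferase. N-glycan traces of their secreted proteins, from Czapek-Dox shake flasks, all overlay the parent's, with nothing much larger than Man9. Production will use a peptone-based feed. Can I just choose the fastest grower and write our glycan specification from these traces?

Profile the parent and knockouts in your production feed before choosing, with Sabouraud and Czapek-Dox alongside. Your parent may simply make no outer chains in defined medium. *A. fumigatus* shows Och1-dependent glycans in Sabouraud but not minimal medium, though your species needs its own check. Cover background with a single batch and an uninoculated blank per medium. Restore each gene under a constitutive promoter too, because extra peaks there reveal a working enzyme even when the parent leaves it idle. Then base both host and specification on what appears in the production feed.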